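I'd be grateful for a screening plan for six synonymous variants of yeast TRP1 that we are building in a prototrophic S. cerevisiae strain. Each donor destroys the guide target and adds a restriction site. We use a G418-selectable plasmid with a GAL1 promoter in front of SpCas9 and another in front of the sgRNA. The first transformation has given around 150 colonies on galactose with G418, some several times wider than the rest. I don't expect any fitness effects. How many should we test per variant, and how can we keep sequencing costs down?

Plates like yours tend to arise when transformants end up with different versions of the plasmid. Where it stays whole, cells produce Cas9, undergo cutting and repair, and form colonies slowly. Where its two GAL1 promoters recombine, cells probably lose some of the editing system but remain G418 resistant, and they quickly form wide colonies that are poorly edited. Taking the best growers would therefore waste much of your budget, even with synonymous changes. Which colonies you test matters more than how many.

First, check that the map of the plasmid you actually used shows both promoters, since this plan depends on them.

Second, spread the remaining transformations thinly on galactose with G418. A colony that is small through crowding tells you nothing. Give them four or five days at 30°C so that the slow ones become pickable.

Third, take twelve small, isolated colonies from the first variant, plus four or five wide ones to gauge the difference with your vector. Enter each size in your records before restreaking.

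Fourth, amplify with primers outside the donor arms and digest at the new site. Pay for sequencing only when the digest is clearly positive, because some small colonies will be unedited.

Fifth, let p be the edited proportion of the twelve small colonies, and calculate n = ln(0.05)/ln(1 − p), rounding upward. That many small colonies gives you a 95% chance of at least one positive per variant, provided the donors work similarly. For instance, if p were one third, you would test eight each. If none is positive, the formula cannot help, so test more and check the reagents.

Finally, passage the confirmed strains without G418, recover drug-sensitive isolates, and compare their growth with the parent's. They should now keep pace. Investigate any that do not for a petite mutation or an unexpected cost of the edit.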